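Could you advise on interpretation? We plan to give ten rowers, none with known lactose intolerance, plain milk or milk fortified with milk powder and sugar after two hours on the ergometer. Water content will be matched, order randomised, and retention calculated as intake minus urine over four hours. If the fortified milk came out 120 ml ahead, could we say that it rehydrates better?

Your endpoint gives one name to everything that fails to appear in the urine bottle. Totals like that exaggerate the thing they are named for whenever something else contributes. Cell biologists meet this when they score virus-like particles by the protein they can spin out of culture fluid: a mutant that makes no recognisable particles can still score well, probably because protein on membrane scraps sediments too.

Your false contribution is stool water, which would be scored as rehydration and would tend to favour the fortified milk.

Concentrated milk drinks can be malabsorbed after hard exercise, even by people who normally tolerate milk, raising stool losses enough to cancel or reverse a urine advantage. Just two extra 700 g loose stools among your ten rowers would erase it. As planned, you could report only upper bounds on retention. Weigh stools after both drinks, subtract their water at fractions from 0.75 to 0.90, and claim a winner only if it stays ahead throughout.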